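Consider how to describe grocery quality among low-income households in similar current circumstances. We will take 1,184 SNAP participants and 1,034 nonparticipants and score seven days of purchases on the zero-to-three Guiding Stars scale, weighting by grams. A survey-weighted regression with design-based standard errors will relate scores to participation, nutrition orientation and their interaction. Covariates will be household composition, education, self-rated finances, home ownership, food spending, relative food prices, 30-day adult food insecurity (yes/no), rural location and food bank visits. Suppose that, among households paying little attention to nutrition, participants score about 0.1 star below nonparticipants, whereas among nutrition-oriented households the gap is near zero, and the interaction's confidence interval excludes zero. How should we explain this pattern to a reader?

Guiding Stars was built to rate supermarket foods from their nutrient content, and it relies on identifiable products that span a range of quality. Whole grocery baskets fit that well, since they mix unstarred snacks and sodas with highly rated produce and grains. Weighting by grams gives drinks and other heavy items considerable influence, so the gap could partly reflect beverage choices. That would still be a real difference in purchases, provided you describe the score as quality by weight.

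I did consider whether adjusting for food insecurity distorts the comparison, because SNAP may itself reduce it. That would matter more if you were estimating the programme's total effect. You are describing households in similar current circumstances, and food insecurity is one of those circumstances. Its likely influence is also small. As a rough illustration, a ten-point change in its prevalence, multiplied by a 0.1-star difference between insecure and secure households, shifts the gap by only 0.01 star. To create your pattern, the distortion would have to be about ten times larger and concentrated in one orientation group. I would keep the covariate.

You can tell the reader: "Among low-income households with similar measured circumstances, the association between SNAP participation and grocery quality depended on attention to nutrition. Where households paid little attention to nutrition, participants' purchases averaged about 0.1 star lower on the zero-to-three scale than nonparticipants' purchases. Among nutrition-oriented households, the two groups scored about the same." Give both gaps with their intervals, and cite the interaction as the evidence that they differ. For scale, 0.1 star is equivalent to moving about 3% of purchased weight from three-star to zero-star foods. Present this as an adjusted association, since it does not establish that SNAP lowers quality or that encouraging interest in nutrition would close the gap.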